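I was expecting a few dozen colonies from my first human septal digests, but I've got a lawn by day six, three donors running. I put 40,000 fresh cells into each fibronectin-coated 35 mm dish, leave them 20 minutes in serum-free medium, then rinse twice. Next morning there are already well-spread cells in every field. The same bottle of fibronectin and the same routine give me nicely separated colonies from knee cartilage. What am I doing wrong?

Probably nothing, apart from seeding too many cells for this tissue. About half of fresh septal cells can stick to fibronectin in 20 minutes, against roughly a tenth from joints, so you may be starting with 20,000 per dish. Labs differ on this, so check your own fraction.

- Next time, seed 100, 250, 500 and 1,000 cells per dish, count those attached next morning and check daily from day three.
- Perichondrial fibroblasts are the other suspect, especially if the cells are long and spindly. Scrape both faces clean, and compare with a piece shaved down to its core.
- Include a BSA-blocked dish without fibronectin. If plenty stick there too, block your coated dishes with 1% BSA and try ten minutes' adhesion.

The lawns may be much like unsorted chondrocytes, so compare with unsorted and unattached cells before assuming enrichment. You can still replate them at 100 to 200 cells per dish to get clones and test those for sustained growth, though these won't give the original colony frequency.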